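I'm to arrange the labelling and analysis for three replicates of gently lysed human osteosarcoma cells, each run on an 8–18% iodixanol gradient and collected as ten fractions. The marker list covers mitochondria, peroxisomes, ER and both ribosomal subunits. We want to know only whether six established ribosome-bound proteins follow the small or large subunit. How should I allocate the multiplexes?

I'd be committing every replicate to one sorting principle, and whatever behaves alike under that principle stays hard to distinguish however often I repeat it. Peroxisomes and mitochondria can run close together on this gradient. In one such line, finely stepped pelleting resolves them better, probably by size. Laboratories get mixed results, so anyone studying that pair should check both markers.

My question, however, is small subunit versus large. Even complete overlap of those two organelles couldn't change which subunit a protein follows, and the gradient does distinguish the subunits.

The gradients stay. I'll give each replicate's ten fractions their own multiplex, making three in all, normalise every profile to sum to one, and compare the six proteins with the two sets of subunit markers.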